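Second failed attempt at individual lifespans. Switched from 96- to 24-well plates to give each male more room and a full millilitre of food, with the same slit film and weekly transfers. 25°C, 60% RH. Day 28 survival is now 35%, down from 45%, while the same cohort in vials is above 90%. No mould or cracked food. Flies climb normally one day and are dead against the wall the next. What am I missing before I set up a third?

My best bet is condensation building up over a week under slit film, which both attempts shared. Sudden deaths in good climbers suggest accidents. Larger wells don't fix this and may be worse for older flies, so return to 96 wells with about 170 µL of food and transfer every two or three days. The cause isn't certain, so check these in order:

1. Flies may be sticking to condensation or food residue on the walls, since wells can be near saturation even with the incubator at 60%. Look for droplets and stuck wings before removing the plates. Dry the food surface before loading and keep plates off cold shelves. If droplets persist, replace the film with fine mesh.
2. Week-old food can develop a sticky bacterial film without any mould. Touch a used surface with a pipette tip to check for slime. Frequent transfers help here too.
3. Flies may be catching on exposed adhesive, or the slits may be closing and restricting airflow. Bodies near the top suggest adhesive. Mesh under a clamped, perforated lid fixes both.

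First plot your existing daily death rates against days since transfer. Early peaks suggest plates loaded wet, while late peaks suggest accumulating droplets or ageing food.

Before a full third run, compare film with mesh, each with weekly and three-times-weekly transfers, using 48 males per condition for four weeks. Watch for drying under mesh. Strains differ in tolerance, so pilot each one and give all groups the interval the most sensitive needs. Frequent transfers may not restore full lifespan, so include single males in vials, which tests isolation itself and gives you a dependable fallback for individual lifespans.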